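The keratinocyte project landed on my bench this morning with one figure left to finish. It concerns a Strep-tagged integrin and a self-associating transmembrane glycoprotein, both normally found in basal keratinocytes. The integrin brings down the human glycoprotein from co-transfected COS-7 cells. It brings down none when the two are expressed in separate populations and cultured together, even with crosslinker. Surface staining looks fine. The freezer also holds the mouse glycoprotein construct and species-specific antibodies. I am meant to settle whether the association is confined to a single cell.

I cannot settle it from those blanks. A keratinocyte has both proteins, whereas the integrin population received no glycoprotein. If the integrin needs a copy alongside it to engage one opposite, crosslinker could never rescue that omission. Self-association makes this more plausible, although I do not know how common such dependence is.

After checking COS-7 for endogenous glycoprotein, I will set up the missing condition: integrin plus mouse glycoprotein in one population, and human glycoprotein alone in the other. I will mix them a day after transfection and harvest two days later, running the old mix alongside at comparable expression. Controls will omit the integrin, replace the human construct with empty vector, or combine separately prepared lysates.

I will blot inputs and Strep precipitates for all three proteins. Human signal divided by recovered integrin is what counts, since only neighbours received that version. If it exceeds controls only in the new mix, that supports a complex between cells requiring glycoprotein on the integrin's side, perhaps as a bridge. If both mixes fail, my legend will say "undetected under these conditions".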